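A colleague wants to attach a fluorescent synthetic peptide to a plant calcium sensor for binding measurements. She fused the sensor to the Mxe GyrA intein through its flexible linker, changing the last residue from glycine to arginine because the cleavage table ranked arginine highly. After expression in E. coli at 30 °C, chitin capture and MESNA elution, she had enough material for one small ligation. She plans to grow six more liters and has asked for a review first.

Restore the glycine before scaling up. The table ranks ease of cleavage, but usable yield is fusion expressed × fraction intact at harvest × fraction thiolyzed × fraction ligated. Arginine, lysine and glutamine junctions can hydrolyze inside cells at this temperature, sometimes costing nearly half the fusion, and the released sensor cannot ligate. Glycine tends to keep that loss below about a tenth while still giving good recovery with concentrated thiol.

Keep the arginine construct as the backup and express both at 25 °C for about six hours. On a thiol-free gel, divide the fusion and free intein band intensities by their respective masses. The intein's share of the sum is the fraction already lost.

Bind to chitin without thiols, then cleave with 200 mM MESNA in strongly buffered HEPES, pH 7.4, for at least 12 hours at room temperature. Check the beads for uncleaved fusion and confirm the thioester's extra 124 Da.

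Experience with glycine varies between laboratories, so compare ligated product per liter before committing, and check that the product still binds calcium.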